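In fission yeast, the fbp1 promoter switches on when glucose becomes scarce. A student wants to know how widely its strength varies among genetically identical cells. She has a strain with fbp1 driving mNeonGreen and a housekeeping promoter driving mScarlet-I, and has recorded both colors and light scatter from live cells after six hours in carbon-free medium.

Rebuild the reporter with mScarlet-I as its output, and divide red height by forward-scatter height (FSC-H) in single, nondividing cells. The reason follows from how brightness arises.

Let P be promoter activity, C general expression capacity, and f = 1 / (1 + 10^(pKa − pH)) the fluorescent fraction. Green is proportional to P × C × f_green, and reference red to C × f_red. Their ratio therefore measures P × f_green/f_red.

Although commonly quoted pKa values are similar, those reported in budding yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. Thus f_green/f_red is near one at neutrality and roughly one third at pH 5. If starvation acidifies only some cells, one value of P produces two peaks.

With red as the output, f_red stays around 0.9 or higher over that range. FSC-H approximates C, so red/FSC-H approximately tracks P.

This reasoning comes from budding yeast and needs checking in fission yeast. Starve constitutive controls for both colors, look for a green split, and confirm that red tracks size with unimodal red/FSC-H. Also verify that the rebuilt reporter still induces.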